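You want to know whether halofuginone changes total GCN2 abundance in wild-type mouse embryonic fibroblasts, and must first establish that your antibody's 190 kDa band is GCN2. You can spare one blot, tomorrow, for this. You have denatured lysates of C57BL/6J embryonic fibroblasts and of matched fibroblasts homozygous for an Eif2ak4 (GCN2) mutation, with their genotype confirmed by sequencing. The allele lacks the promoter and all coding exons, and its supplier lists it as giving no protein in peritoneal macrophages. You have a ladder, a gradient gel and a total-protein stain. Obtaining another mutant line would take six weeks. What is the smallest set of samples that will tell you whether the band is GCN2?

A mutant lysate identifies a band only if it truly lacks the antibody's target. Alleles that remove a single exon can leave a shortened or alternatively spliced product, sometimes in one tissue and not another, so evidence from macrophages might seem insufficient for fibroblasts. Here, however, the promoter and every coding exon are gone, and the genotype is confirmed. No cell type can make GCN2 from that locus, whatever the epitope, and waiting six weeks for another line would add little.

The two lysates could also differ in loading, degradation or transfer, any of which could make a large protein seem absent. The total-protein stain covers these on the same membrane, because adjacent lanes should show comparable material in the high molecular weight region. The cells are matched, so a background difference is unlikely to remove the band. Losing GCN2 could lower some other protein, but that protein would have to cross-react, run at GCN2's size and vanish completely, which is a remote coincidence.

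A fault common to both lysates would be an unrelated protein migrating at 190 kDa. This comparison would expose it as signal remaining in the mutant lane, and with this allele such signal could not be residual GCN2. A general failure of transfer or detection would blank the wild-type lane as well, so it could not pass for specificity.

Halofuginone-treated samples belong to the later abundance measurement. The band is already present to be identified, and the drug need not be applied to establish whether it depends on the gene. The gradient gel and ladder are adequate to place it.

Run two samples, untreated wild-type and mutant fibroblast lysate, at equal loading beside the ladder, with the total-protein stain you already have. A 190 kDa band present in the wild type and absent from the mutant can be assigned to GCN2 with high confidence.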